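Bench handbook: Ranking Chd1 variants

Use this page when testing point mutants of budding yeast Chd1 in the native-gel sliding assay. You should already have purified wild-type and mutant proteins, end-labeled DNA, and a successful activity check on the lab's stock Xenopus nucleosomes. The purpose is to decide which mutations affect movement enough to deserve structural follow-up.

1. Assemble nucleosomes with yeast H2A, H2B and H3, because histone origin can dominate results. Frog histones slow yeast INO80 several dozenfold and obscure its nucleotide-triggered shape change.
2. Verify Xenopus H4 against a small all-yeast preparation, because its validation for INO80 may not transfer.
3. Time wild-type Chd1 on matched and stock nucleosomes under identical, saturating, single-turnover conditions, because its sensitivity needs measuring. Ordinary flank dependence is insufficient, since INO80 shows it on both.
4. Rank and image variants on matched nucleosomes, so that conclusions concern their natural histone partners.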